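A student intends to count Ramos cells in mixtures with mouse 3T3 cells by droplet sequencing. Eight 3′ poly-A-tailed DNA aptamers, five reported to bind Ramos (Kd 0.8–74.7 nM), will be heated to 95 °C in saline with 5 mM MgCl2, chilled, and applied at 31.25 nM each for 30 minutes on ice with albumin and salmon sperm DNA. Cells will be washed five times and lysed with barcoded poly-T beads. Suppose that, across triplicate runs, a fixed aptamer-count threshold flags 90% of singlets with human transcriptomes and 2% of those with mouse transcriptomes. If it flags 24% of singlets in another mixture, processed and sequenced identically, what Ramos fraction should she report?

The transcriptome identifies each singlet independently, since human cells are Ramos and mouse cells are 3T3. The threshold therefore detects 90% of Ramos cells and wrongly flags 2% of 3T3 cells. A poly-A tail could in principle disturb aptamer folding, but these rates were measured with the tailed aptamers. The pool clearly still distinguishes the cells, and any weakened binding is already included in the calibration.

Identical processing and sequencing let her apply the same rates to the new mixture. If f is the Ramos fraction, then 0.90f + 0.02(1 − f) = 0.24, so f = 0.22/0.88 = 0.25. She should report that about 25% of the singlets are Ramos cells.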